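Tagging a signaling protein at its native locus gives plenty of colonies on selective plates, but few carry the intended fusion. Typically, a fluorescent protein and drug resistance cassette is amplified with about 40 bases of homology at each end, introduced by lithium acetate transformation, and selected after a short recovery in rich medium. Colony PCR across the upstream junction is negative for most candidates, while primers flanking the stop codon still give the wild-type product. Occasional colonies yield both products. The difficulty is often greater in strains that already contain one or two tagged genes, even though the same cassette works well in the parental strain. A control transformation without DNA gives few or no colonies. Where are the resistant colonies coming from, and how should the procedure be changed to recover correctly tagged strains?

Most are probably cassette integrations at the wrong site, particularly at previously tagged genes. Common modules share linkers, fluorescent protein sequences, the ADH1 terminator and the TEF promoter and terminator, offering hundreds of bases of homology against your 40. Clean no-DNA plates argue against spontaneous resistance.

Replica plate candidates onto the earlier selections. Loss of an old marker indicates a swap, although retention does not exclude other misintegration.

- Use a cassette with unrelated marker, promoter and terminator sequences, and select for old and new markers together.
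- Extend the homology to 300 to 500 bases by fusion PCR, which also reduces random integration.
- If the template can replicate in yeast, remove it by DpnI digestion and gel purification.
- Allow three to four hours of recovery in YPD before drug selection.

Colonies giving both products are usually mixed, so restreak and retest them. If both persist, suspect a diploid or a duplicated locus. Accept clones with both junctions and no wild-type band, then sequence the fusion and recheck the earlier tags.

If it remains difficult, tag the gene in an untagged strain of the opposite mating type and cross it in, often the easiest route since your cassette works in the parent. Cas9 cutting near the stop codon is the alternative when crossing is impractical.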